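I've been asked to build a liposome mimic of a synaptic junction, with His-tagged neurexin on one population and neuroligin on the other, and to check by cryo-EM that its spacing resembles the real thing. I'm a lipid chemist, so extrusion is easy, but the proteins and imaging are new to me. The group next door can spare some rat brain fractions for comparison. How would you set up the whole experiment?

I'd put the two ectodomains on nickel-chelating liposomes of different sizes, confirm specific adhesion, then freeze them alongside freshly isolated nerve terminals. Start with DOPC, cholesterol and DGS-NTA(Ni) at 75:20:5, extruded through 50 nm pores for one population and 200 nm for the other so you can tell the partners apart. Use 20 mM HEPES, pH 7.4, with 150 mM NaCl.

Buy mammalian-expressed neuroligin-1 and neurexin-1β lacking splice insert 4, a reliable binding pair. Choose C-terminal His tags for native orientation, ideally His10 for stable anchoring, and avoid Fc fusions. Check that the stalks are included, because they affect spacing. Desalt away imidazole and chelators, then incubate each separately at 0.5 to 1 µM with 1 mM lipid for 30 to 60 minutes at room temperature. Confirm binding by flotation and SDS-PAGE.

Mix the populations, add 2 mM calcium and follow turbidity or DLS. Include calcium-free, single-protein and bare liposome controls. Don't rely on EDTA reversal, since it also strips nickel. You want pairs and small clusters, so reduce protein or mixing time if they clump. If the tags let go, switch to a C-terminal cysteine and maleimide lipid.

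With your EM facility, apply 3 µL at 1 to 2 mM lipid to glow-discharged holey carbon, blot for 3 to 4 seconds and plunge into ethane. A second application helps if the holes are empty. Screen in 2D, then collect tomograms with 10 nm gold, using ±60 degrees, 3 degree steps, 3 to 4 µm underfocus and about 100 electrons/Å² total.

Ask next door for gently homogenized, unfixed, never-frozen terminals (the supernatant after 10 minutes at 800 g), transferred into physiological saline with calcium for same-day vitrification. In each tomogram, check whether the postsynaptic side, opposite the vesicle-filled terminal, is a sealed compartment or an open membrane patch. Measure the two classes separately and prefer sealed ones as your reference, because open ones can have clefts roughly 30% wider, though this may not happen in saline.

Measure 30 or so junctions per sample type across three preps, between bilayer centers. Native clefts are roughly 20 to 25 nm edge to edge, so subtract a bilayer thickness (4 to 5 nm) when comparing. Check your reference against published intact-cell values too. A somewhat narrower mimic is plausible with only one adhesion pair.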